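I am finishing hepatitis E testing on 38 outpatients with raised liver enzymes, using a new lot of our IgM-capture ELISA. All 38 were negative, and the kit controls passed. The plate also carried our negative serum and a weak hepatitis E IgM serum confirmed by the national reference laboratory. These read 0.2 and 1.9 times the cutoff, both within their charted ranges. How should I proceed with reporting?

Report the 38 samples as having no detectable hepatitis E IgM.

An entirely negative plate from a fresh lot is doubtful when the only evidence that it worked comes from surrogate controls. Material such as biotinylated IgM generates signal without antigen or detection antibody, so it can conceal the failure of either.

Your plate, however, included an independently confirmed hepatitis E IgM serum, and it read positive. That required the capture antibody, antigen, detection antibody and enzyme all to function. Because the serum is weak and stayed within its range, there is also no sign of a meaningful drop in sensitivity.

1. Record the lot number and add today's control values to your chart.

2. Authorise the results through your normal procedure. There is no reason to repeat the plate or investigate the reagents.

3. Attach your standard comment that IgM may be absent early in infection or in immunosuppressed patients, for whom the clinician may want RNA testing.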